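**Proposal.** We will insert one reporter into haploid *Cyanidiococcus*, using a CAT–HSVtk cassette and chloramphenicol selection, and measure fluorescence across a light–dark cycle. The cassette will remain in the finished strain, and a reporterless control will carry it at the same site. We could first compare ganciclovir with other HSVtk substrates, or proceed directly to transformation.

**Review.** Readers may worry that the cassette alters background fluorescence, but the matched control accounts for that.

The design recalls projects that rely on a killing agent proven only in a relative, where unwanted cells may survive and take over. Ganciclovir, though effective in *Galdieria*, barely inhibits this alga even with CAT–HSVtk, and the reason is unknown. Removing the marker calls for 10 µg/mL 5-fluoro-2′-deoxyuridine, a week for killing and about three for outgrowth.

That trouble requires a step at which marker-bearing cells must die, and this project has none. They are the cells you keep, and your selection depends only on CAT. Proceed directly to transformation, select on chloramphenicol, verify the insertion by PCR and start the time course.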